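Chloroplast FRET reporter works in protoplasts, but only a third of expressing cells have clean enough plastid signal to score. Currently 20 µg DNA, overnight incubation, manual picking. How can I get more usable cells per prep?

Try less DNA first, since overexpression can saturate plastid import and leave reporter in the cytosol.

1. Compare 2.5, 5, 10 and 20 µg at constant cell number, topping up with empty vector. Judge by scorable cells per prep.
2. Image at about 8, 12 and 16 hours. If the brightest cells are the messiest, overload is likely, and a weaker promoter such as UBQ10 may help.
3. If dim cells are also diffuse, check for a long flexible linker, which may hinder import. If yours is well over 30 residues, test a version near 30 and recheck the FRET response. Otherwise, try another transit peptide, such as that of RbcS, with a few mature residues retained.
4. Replace manual picking with tile scans, using chlorophyll as a mask and a fixed plastid-to-cytosol cutoff. Include untransfected cells to measure chlorophyll bleed-through.

If yield stays low, pool parallel transfections or make protoplasts from a stable line.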